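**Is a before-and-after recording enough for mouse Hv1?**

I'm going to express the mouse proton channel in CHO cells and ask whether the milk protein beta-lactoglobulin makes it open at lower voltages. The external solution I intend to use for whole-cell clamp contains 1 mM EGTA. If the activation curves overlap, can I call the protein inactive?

**Best answer:** Not yet. With human Hv1 in HEK293T cells, that much external EGTA moves activation about 40 mV negative and conceals albumin's activating effect. Should your system behave likewise, a real activator could give overlapping curves.

First patch a few cells in plain bath, protein, 1 mM EGTA and both, matching pH and free magnesium. If the protein works with EGTA, keep your solution and measure against EGTA alone. If it works only without it, drop the chelator, then test whether the protein removes inhibitory metals and whether it binds the channel.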